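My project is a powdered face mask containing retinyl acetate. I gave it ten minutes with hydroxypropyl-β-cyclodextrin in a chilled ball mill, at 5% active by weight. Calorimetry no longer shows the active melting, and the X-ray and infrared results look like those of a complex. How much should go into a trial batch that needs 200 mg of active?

That depends on how much retinyl acetate survived. Chilling cannot prevent hot spots where balls strike, and degraded material can look complexed on all three instruments. Whether yours suffered is unknown until you check.

Run HPLC on extracts of several portions, with unmilled blend as an extraction control. Divide 200 mg by the measured mass fraction of intact active to get your weight. If that fraction is well below 5%, even after longer extraction and accounting for jar residue, try freeze-drying or spray-drying. Simply adding more also adds any decomposition products.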